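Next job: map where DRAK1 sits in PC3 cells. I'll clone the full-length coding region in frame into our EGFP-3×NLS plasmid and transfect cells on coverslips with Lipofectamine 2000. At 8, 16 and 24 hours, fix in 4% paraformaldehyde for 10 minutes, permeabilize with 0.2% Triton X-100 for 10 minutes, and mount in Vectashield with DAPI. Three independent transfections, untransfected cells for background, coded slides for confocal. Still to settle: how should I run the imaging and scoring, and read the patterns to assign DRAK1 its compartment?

The microscope will report where the fusion protein goes, so the first consideration is what the vector contributes. EGFP-3×NLS carries three tandem nuclear localisation signals, which recruit importins and drive attached proteins into the nucleus. DRAK1 fused to it should accumulate there whether the native kinase is nuclear, cytoplasmic or shuttling. Only strong export or firm anchoring elsewhere would compete, so the tag is likely to dominate the pattern.

None of the planned checks would expose this. Untransfected cells measure autofluorescence, while repeat transfections and coded slides would reproduce the same imposed distribution. The likely result is predominantly nuclear fluorescence at 8, 16 and 24 hours, resembling the empty vector, and no scoring method could recover DRAK1's own compartment from it. Overexpression is a smaller concern, since it can saturate binding partners or transport, but early time points and dim cells largely deal with that.

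The construct therefore needs changing before any imaging. DRAK1 should go into EGFP vectors without an added NLS, preferably tagged at each end separately, with EGFP alone as the diffuse reference and EGFP-3×NLS as the nuclear reference. An anti-GFP blot will confirm that the fusions are intact, and the fixation and mounting can stay as planned. Confocal sections should pass through the middle of the nucleus at fixed, unsaturated settings, with DAPI defining the nucleus and a stain such as phalloidin outlining the cell. Each cell is then scored by its background-subtracted ratio of mean nuclear to cytoplasmic intensity, plotted against expression level, with rounded or apoptotic cells counted separately. Ratios well above that of EGFP alone indicate nuclear enrichment, ratios well below one indicate cytoplasmic localisation, and intermediate values indicate both compartments. The assignment is secure when both tag orientations agree in dim cells and match endogenous DRAK1, detected by fractionation or knockdown-validated immunostaining.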